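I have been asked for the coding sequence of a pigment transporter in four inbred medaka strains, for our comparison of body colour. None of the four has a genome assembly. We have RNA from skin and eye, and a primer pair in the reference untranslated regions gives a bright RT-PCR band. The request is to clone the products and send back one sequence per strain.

What would a majority among those clones tell me? Only which transcript did best with that pair. Inbreeding removes allelic variation, but a strain can still splice duplicated first exons onto the same downstream exons. If their 5′ UTRs differ, the scarcer message can supply most colonies, and it will do so again in every repeat.

So I will search the reference for extra exon copies, going many kilobases upstream, and order two non-overlapping 5′ UTR forward primers now, one beside the start codon and one farther out. Every strain gets both, in separate tubes with the same 3′ UTR primer, keeping skin and eye apart. I will clone all product sizes, read about twelve clones per reaction, and tally each reaction by coding and UTR sequence together.

A strain gets one sequence only if both primers support it and nothing else recurs except splice variants. Otherwise I will sequence its genomic locus, upstream region included, assign transcripts to copies or alleles, and return every confirmed form. Even agreement could miss a very divergent copy.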